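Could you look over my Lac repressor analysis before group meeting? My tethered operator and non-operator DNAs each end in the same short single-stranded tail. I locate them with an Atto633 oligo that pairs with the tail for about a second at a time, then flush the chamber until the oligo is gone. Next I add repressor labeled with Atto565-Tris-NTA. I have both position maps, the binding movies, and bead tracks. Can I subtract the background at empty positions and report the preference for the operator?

Raw counts would mistake chance surface landings for binding, and your subtraction handles that. It would fall short if a mapping dye stayed on the DNA, bleached or otherwise, and attracted the protein's label. That is when cutting the dye off helps. Your Atto633 leaves with the oligo before the repressor arrives, so go ahead.

Correct drift with the beads, set the matching radius from your measured offsets, and score operator, non-operator, and empty positions identically. Report both background-corrected bound fractions with their uncertainties, and compare them directly.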